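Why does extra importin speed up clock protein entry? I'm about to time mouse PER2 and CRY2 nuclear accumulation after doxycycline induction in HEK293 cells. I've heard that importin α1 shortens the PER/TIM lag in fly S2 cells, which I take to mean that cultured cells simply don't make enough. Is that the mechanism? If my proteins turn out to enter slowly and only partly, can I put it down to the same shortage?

A shortage is the leading interpretation, but the speed-up doesn't establish it. Fly PER and TIM require importin α1, and too little restricts their entry. In one sluggish S2 subline, adding it cuts the lag roughly in half and gets both proteins into most nuclei. You would see that if the cells were short of it, but you might also see it if a surplus pushed the proteins past a normal control point.

Nor is poor entry universal in culture. Another S2 subline achieves nearly complete entry unaided. And extra importin α1 doesn't change behavioral period in flies, so don't equate a lag in a dish with clock timing.

For your mouse proteins, choose an importin implicated in their own transport. If entry is slow and partial, co-transfect the inducible wild-type pair with that importin, full length and constitutively expressed, or with equal empty vector. Blind-score 100 or more cells per condition as nuclear, uniform or cytoplasmic at two, four and eight hours. If entry improves, present both time courses and call it sensitive to importin dose. Otherwise, do your timing without the extra plasmid.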